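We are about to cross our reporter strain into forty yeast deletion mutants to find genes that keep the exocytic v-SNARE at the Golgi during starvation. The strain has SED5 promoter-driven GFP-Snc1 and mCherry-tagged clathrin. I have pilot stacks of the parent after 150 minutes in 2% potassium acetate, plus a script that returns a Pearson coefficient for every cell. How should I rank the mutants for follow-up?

The natural first move is to rank them by loss of correlation relative to the parent, but with this strain the ranking would mean very little. At that expression level, nearly all starved cells lack Snc1 foci even without a mutation. Clathrin also leaves the Golgi during starvation, so you would be correlating two hazes.

Rebuild the parent before crossing. Tag the paralog Snc2 with one N-terminal GFP, at its own locus under the SED5 promoter, because it persists as bright puncta on the remodeled trans-Golgi network. Label that compartment with Drs2-3xmCherry, which is embedded in the membrane. Confirm that the two coincide in your starved parent, since the evidence is limited to one background and links them through their shared overlap with Tlg2.

For each mutant, record the percentage of cells with green foci and with red foci, then measure correlation in cells having both. Give priority to mutants that reproducibly retain Drs2 foci but lose Snc2 from them. List those losing both separately, as they may disrupt the compartment itself.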